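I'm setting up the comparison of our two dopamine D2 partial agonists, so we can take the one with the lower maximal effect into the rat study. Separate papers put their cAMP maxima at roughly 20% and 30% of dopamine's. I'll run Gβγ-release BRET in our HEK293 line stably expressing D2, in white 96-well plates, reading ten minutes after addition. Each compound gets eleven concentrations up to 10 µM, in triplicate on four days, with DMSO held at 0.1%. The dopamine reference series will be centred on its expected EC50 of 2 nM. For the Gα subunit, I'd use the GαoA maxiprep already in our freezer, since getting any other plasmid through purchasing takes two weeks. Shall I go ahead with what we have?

Starting in the well, lipophilic compounds can stick to plastic, but that mostly shifts potency, and a series reaching 10 µM should still show its plateau. Dopamine can oxidise, though little should be lost in ten minutes, and DMSO is low and matched. Slow binding could distort the low concentrations, but much less the saturating ones that set the maximum.

Once bound, each compound's activity is converted into free Gβγ, and here I hesitate. One receptor activates many G proteins, and the sensor pool is finite. Your expected dopamine EC50 of 2 nM is far below its typical low-affinity binding constant at D2, which is hundreds of nanomolar or more. That suggests substantial receptor reserve, with dopamine filling the response while occupying few receptors. D2 also couples particularly efficiently to GαoA. A weak partial agonist occupying every receptor could then release nearly as much Gβγ as dopamine does, putting both your compounds near the ceiling, though reports of this effect with GαoA vary from lab to lab.

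Do the published 20% and 30% protect you? Not really, since they come from a different readout and separate systems, and don't even establish the order. Amplification could help if it lifts two small signals into the middle of the range, and it should preserve their order. Near the ceiling, though, the gap could shrink below your error, and four days of replicates would give you a precise tie between compounds that might differ in rats.

I can't say this will happen, but the 2 nM figure makes it a real risk to the one quantity you're choosing on. D2 generally couples less efficiently to Gαi1, which should leave more room between partial and full responses, and two weeks is little beside a rat study on the wrong compound.

I'm fairly confident the wait is worthwhile, so order Gαi1 and run the comparison with that. Check on the first plate that both compounds plateau clearly above baseline and well below dopamine before committing the remaining days.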